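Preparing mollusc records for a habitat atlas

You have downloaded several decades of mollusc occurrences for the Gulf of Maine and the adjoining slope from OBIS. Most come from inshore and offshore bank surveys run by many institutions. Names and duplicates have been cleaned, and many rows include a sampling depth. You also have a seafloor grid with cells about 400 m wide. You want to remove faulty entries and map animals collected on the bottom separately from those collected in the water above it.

Run two depth checks and report their counts separately. First, exclude records reported deeper than 500 m but positioned on the shallow side of that contour. This may catch well under 1%, though it misses errors within a zone.

Second, calculate d = sampling depth − grid depth, both positive downward, and choose a tolerance t from the reported depth accuracy. Label records planktonic if d < −t and benthic if |d| ≤ t. Flag those with d > t, withholding them from the habitat maps but keeping them for coverage.

Simply deleting everything beneath its pixel can cost about half the records with depths, largely on the shelf, and leave only around one survivor in twenty classed as benthic. A plausible reason is that bottom samples sit at the cutoff, where slight errors reject sound records. One combined count would hide which check caused the loss.

Experience varies between datasets, so measure your loss on a random sample first. Then map the flags, vary t, and see where known bottom dwellers such as adult clams end up.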